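Three-day-old medium can leave breast cancer cells almost indifferent to estradiol, and extra hormone doesn't help. Replacing the medium daily does, probably because it removes secreted factors that mask the hormone's effect on growth.

Likewise, a film grown on graphite from flowing diazonium and iodide gets thinner when the flow is very slow. Iodine formed by the reaction probably piles up and intercepts the film-building radicals. Both systems seem to be altered by their own uncleared output.

**Apply it.**

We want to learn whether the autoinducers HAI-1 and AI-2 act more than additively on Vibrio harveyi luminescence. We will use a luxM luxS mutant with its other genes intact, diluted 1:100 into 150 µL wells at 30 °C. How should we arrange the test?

| System | Unrenewed liquid | Suspected product | Effect |
|---|---|---|---|
| Cancer cells | Old medium | Secreted factors | Weaker response |
| Film | Slow stream | Iodine | Thinner coat |
| Bacteria | Overnight well | The third signal, CAI-1 | More light |

A late "single-signal" control may thus contain two signals, inflating the sum that the mixture must exceed.

**What to do.** Read in mid-exponential phase, when HAI-1 alone can give around 0.1% of AI-2's light and still double a weak AI-2 response. Cross both signals at zero and 0.1–25 µM, watching 0.1–0.25 µM AI-2 closely. With R as blank-corrected light per optical density, synergy means that R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle). Evidence from different labs is mixed, so confirm the pattern in your strain and compare it with a late reading.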